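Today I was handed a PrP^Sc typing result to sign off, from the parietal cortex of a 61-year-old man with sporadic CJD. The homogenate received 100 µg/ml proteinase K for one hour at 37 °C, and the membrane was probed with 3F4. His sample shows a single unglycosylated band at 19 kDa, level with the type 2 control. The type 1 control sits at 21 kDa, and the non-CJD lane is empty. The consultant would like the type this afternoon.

Before signing, I ask whether anything other than type 2 is likely to have put that band there. The circumstance I know of is a 1E4 blot after gentle digestion, around 5–10 µg/ml. There, type 1 or mostly protease-sensitive abnormal PrP can appear at 19 kDa, possibly because that antibody favors a short fragment that stronger digestion removes. The evidence is limited, but with such a blot I would withhold the type until I had seen which band survived higher doses.

This membrane, though, was probed with 3F4 after 100 µg/ml. That is conventional, stringent typing, for which the artifact has not been shown. The controls confirm that the digestion worked: normal PrP has gone, and the two reference types sit where they belong. I have no reason to spend tissue on an enzyme titration or to delay the answer.

I will read the band in the usual way and report PrP^Sc type 2, recording the 19 kDa fragment, the antibody and the digestion conditions. The consultant can have it today.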